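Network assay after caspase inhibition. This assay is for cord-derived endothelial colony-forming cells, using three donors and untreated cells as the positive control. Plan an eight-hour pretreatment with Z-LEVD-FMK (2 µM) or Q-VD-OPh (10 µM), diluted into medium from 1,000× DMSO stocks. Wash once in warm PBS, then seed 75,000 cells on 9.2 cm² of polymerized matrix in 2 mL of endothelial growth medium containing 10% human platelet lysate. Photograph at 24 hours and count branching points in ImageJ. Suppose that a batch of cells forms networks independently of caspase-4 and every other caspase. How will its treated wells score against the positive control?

The treated cells receive two things that the untreated control does not, namely solvent and inhibitor. Diluting a 1,000× stock gives 0.1% DMSO. Endothelial cells generally tolerate this well, with impairment more typical as concentrations approach 1% or above. Exposure also ends before seeding, and DMSO leaves cells rapidly, so the wash and 2 mL of fresh medium reduce it to a trace during network formation. A vehicle well would document this, but its absence is unlikely to change the result.

The inhibitors could act on something besides caspases. Peptide fluoromethyl ketones can irreversibly inhibit other cysteine enzymes, including cathepsins, and washing would not undo that. However, troublesome cellular effects are mainly a concern at tens of micromolar. Z-LEVD-FMK at 2 µM is a modest exposure, Q-VD-OPh is usually well tolerated at 10 µM, and the cells have 24 hours to replace affected enzymes. An off-target effect large enough to reduce branching appreciably is unlikely.

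The remaining materials and steps are shared, provided that the controls are washed and harvested alike. Platelet lysate supplies growth factors but can also clot in calcium-containing medium unless it is heparinized or fibrinogen-depleted. The seeding density, about 8,200 cells per cm², is fairly sparse and may limit absolute branch counts. Either could affect the quality of every well, but neither would selectively penalize treated cells, and this batch is stated to form networks.

Both the Z-LEVD-FMK and Q-VD-OPh wells should therefore score about the same as the untreated positive control, with branching points near 100% of the matched donor's value, within ordinary well-to-well variation. The assay should correctly show no effect of caspase inhibition in this batch.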